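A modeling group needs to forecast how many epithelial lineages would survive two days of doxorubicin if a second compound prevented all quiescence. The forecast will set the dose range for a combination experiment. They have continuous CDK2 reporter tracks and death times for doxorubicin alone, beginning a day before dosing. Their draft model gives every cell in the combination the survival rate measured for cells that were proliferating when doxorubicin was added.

Begin with what happens to a proliferating cell under stress. It enters quiescence with probability f and survives with probability C, or it keeps cycling and survives with probability P. The measured rate is therefore

M = fC + (1 − f)P.

Preventing quiescence sets f to zero, so the forecast needs P. Using M overestimates survival by f(C − P). For illustration, f = 0.7, C = 0.9 and P = 0.2 give M = 0.69, more than triple P.

Starting labels cannot separate these terms, so the later tracks must. Set aside lineages already CDK2-low at dosing. Divide the rest into converters, which produce low daughters or lose activity without mitosis, and persistent cyclers. Count them to obtain f, and estimate C and P from separate Kaplan–Meier curves.

Cells dying before they could convert pull P downward. Check the contrast by classifying survivors at a fixed time after most conversions and comparing subsequent deaths, discounting dips just before death.

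P remains provisional because cells forced to cycle may differ from natural cyclers. Test it in p21 knockouts, which lack spontaneous quiescence, with wild-type and vehicle controls, bearing in mind p21's other functions.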